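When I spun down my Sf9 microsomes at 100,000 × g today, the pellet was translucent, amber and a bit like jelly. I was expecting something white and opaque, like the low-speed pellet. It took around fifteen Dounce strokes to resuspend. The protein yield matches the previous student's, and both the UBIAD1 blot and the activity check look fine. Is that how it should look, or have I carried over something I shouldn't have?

Yes, that is how a microsomal pellet should look. Tightly packed membrane vesicles scatter little light, so they form a translucent gel, and the amber tint is usual, largely from flavin and haem proteins. The low-speed pellet is opaque because it contains much larger material, such as nuclei and unbroken cells. Fifteen Dounce strokes is normal too, and with your yield, blot and activity all fine, there is no reason to add a clean-up step.

Next time, let the pellet soften under a little cold buffer on ice for ten to fifteen minutes, then transfer it with a cut tip and homogenise without frothing. For this batch, mix well, snap-freeze single-use aliquots and store them at −80 °C.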